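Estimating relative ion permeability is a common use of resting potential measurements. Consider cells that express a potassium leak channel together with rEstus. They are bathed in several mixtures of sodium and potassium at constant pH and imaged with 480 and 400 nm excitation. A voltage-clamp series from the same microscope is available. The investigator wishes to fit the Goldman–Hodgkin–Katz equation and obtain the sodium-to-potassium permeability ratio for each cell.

The fitted permeability depends on absolute voltage, and hence on which pixels are measured. Organelles that are dark at 480 nm may contain sensor that fluoresces brightly at 400 nm regardless of surface potential. Including them makes voltages too positive, which the fit mistakes for sodium permeability. Untransfected blanks contain none of this sensor, and whole-cell calibration compensates only for its average amount.

The remedy is to confine both measurements to the rim visible at 480 nm. Trace it narrowly, omitting poorly labeled lengths and any that meet spots at 400 nm. Once the first second of illumination has passed, divide the rim's background-corrected means to obtain R = F480/F400.

Fit a Boltzmann curve to clamped cells measured identically at the same pH, obtaining its maximum Rmax, range ΔR, midpoint Vhalf and slope factor k. Then enter V = Vhalf − k·ln[ΔR/(Rmax − R) − 1] into the permeability fit, excluding nearly saturated readings.

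The internal signal has been described only qualitatively, in HEK293T cells, so inspect both channels in each new preparation.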